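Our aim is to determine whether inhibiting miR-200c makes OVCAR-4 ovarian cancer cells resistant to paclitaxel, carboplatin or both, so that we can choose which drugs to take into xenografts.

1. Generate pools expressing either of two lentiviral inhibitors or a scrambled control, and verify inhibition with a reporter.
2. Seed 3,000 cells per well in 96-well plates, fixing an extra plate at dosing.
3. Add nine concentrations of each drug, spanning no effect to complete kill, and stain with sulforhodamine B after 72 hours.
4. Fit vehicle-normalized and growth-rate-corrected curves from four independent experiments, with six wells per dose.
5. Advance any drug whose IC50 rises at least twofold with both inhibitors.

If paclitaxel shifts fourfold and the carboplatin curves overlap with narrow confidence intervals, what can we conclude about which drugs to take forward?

A fourfold paclitaxel shift would first make me wonder about proliferation, since inhibiting miR-200c could slow division and so shelter cells from a mitotic drug. The plate fixed at dosing and the growth-rate correction address that. Two inhibitors make an off-target effect unlikely, pools avoid clonal quirks, and the reporter shows that inhibition worked. If the shift holds with both inhibitors after correction, I would believe it.

The carboplatin overlap cannot be blamed on noise or a missed dose range, given the narrow intervals and complete kill. I am less sure that it measures the kind of survival that matters in a tumour. Sulforhodamine B reports attached protein, which tracks survival well when affected cells die and detach within the assay. Carboplatin activates slowly, its DNA crosslinks build up gradually, and damaged cells may arrest, enlarge or divide once or twice before dying. For a fairly slow line like OVCAR-4, 72 hours allows only about two doublings. A doomed, swollen cell can then stain at least as strongly as one that will repair its DNA and regrow.

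Reaching complete kill doesn't remove this concern. It shows that enough carboplatin destroys cells within three days, possibly at exposures well above what a mouse tolerates. The pools could share that acute threshold and still differ in recovery from lower doses, which is what would drive regrowth between treatments. Growth-rate correction cannot reveal fates that have not yet played out.

I would conclude with good confidence that miR-200c inhibition confers paclitaxel resistance in culture, and that it leaves the three-day response to carboplatin unchanged. The resistance may well be specific to paclitaxel, but the chance of a hidden carboplatin difference is too large for me to exclude the drug on this result.

I would advance paclitaxel and hold the carboplatin decision for a colony formation assay. That means treating all three pools for 24 hours across lower concentrations, washing out, and counting colonies after two to three weeks against each pool's own untreated plating efficiency. Carboplatin goes forward if both inhibitors give the twofold shift there, and is dropped if those curves overlap too.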